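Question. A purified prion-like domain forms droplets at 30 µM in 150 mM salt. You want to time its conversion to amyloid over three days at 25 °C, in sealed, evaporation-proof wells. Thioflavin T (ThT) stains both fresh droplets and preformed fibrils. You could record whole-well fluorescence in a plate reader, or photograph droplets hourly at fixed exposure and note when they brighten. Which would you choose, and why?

Model answer. Drying is the usual concern in a long incubation, but these wells prevent it. What separates the methods is that one waits for a change in objects that already look positive. An appearance acquired before a reaction needn't follow its progress, so the reaction may finish with nothing new to see.

Here the droplets glow from the outset, probably because their viscosity restricts the dye's rotation. They can then stay round and look equally bright while the sample forms amyloid. The reason is unknown, as is how many proteins behave this way, but the photographs could date conversion late or miss it entirely.

I would choose the plate reader. With 10–20 µM ThT, I would read every 15 minutes from mixing, exciting at 440 nm and collecting at 485 nm. After subtracting a dye blank, I would report when the signal is halfway from its fresh-droplet value to its plateau. I would call this conversion only if negative-stain electron microscopy showed unbranched fibrils in aged material that were absent from fresh.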